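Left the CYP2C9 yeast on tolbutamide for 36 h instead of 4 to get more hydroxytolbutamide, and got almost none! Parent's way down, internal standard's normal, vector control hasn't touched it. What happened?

Most likely you made hydroxytolbutamide and it was oxidised onward to carboxytolbutamide, by yeast alcohol and aldehyde dehydrogenases or the P450 itself. The vector control leaves the parent alone because it can't do the first step.

Rerun the sample looking for the acid at m/z 301 in positive mode or 299 in negative. If you used solvent extraction, acidify to pH 2 to 3 first, or it may stay in the aqueous layer. If it's absent, extract the pellet and run a full scan for other products. Feeding hydroxytolbutamide to the control yeast will show whether the host consumes it.

For more alcohol, sample at 2, 4, 8 and 12 hours and harvest at the peak, scaling up with more cells and keeping tolbutamide in excess. Washed microsomes with NADPH regeneration are the fallback.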